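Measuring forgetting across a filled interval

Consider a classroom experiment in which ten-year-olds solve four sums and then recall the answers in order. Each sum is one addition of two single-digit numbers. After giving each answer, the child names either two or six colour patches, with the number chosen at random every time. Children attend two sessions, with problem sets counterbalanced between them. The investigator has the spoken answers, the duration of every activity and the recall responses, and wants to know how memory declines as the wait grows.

Compare shorter and longer waits within each serial position. Early answers necessarily wait longer than late ones, but they also benefit or suffer from their place in the list. Holding position constant lets the randomly assigned colour naming reveal the effect of the added interval.

In some arithmetic span tasks, this comparison is insufficient. When delay is created by mixing short and multi-step sums, the multi-step answers are themselves harder for children to recall. If the mix is fixed, those answers tend to have less work after them, and forgetting is underestimated unless their cost is estimated separately. Here every answer comes from a single addition. The length of the originating sum cannot differ between delays, so the ordinary analysis applies.

First, score each recalled number against the answer the child gave. A child who says that 7 + 5 is 13 and later recalls 13 has remembered successfully.

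Second, count the six-patch intervals between each answer and recall, including the interval immediately after that answer. Tabulate accuracy against this count at each position.

Third, fit logit(probability correct) = child intercept + position + session + d × subsequent six-patch intervals. Enter position as a categorical variable, since its effect is seldom a straight line. A negative d indicates forgetting, and exp(d) is the factor by which the odds of recall change when one brief interval is replaced with a long one. For a rate per second, use the measured time from giving the answer to the start of recall.

Fourth, examine the slope separately by position and session. Children often improve with practice, and one pooled figure is useful only if the slopes are reasonably alike.

Finally, report the estimate and its confidence interval as forgetting over a filled delay. Naming colours occupies attention and speech while time passes, so the experiment does not measure decay alone.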